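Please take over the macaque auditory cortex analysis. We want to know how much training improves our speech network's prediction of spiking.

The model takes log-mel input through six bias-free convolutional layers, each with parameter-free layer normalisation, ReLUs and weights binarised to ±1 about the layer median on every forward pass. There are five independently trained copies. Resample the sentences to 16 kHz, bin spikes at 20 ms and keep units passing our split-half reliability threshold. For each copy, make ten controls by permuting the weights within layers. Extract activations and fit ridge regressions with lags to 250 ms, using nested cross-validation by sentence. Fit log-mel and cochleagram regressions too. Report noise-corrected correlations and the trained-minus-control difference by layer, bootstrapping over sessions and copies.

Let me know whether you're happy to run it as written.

The trained-minus-control difference measures the benefit of training only if permutation removes everything the network has learned. In many networks it does not, because shuffled weights retain their learned scale and distribution, while biases and normalisation parameters may survive untouched. Such a control can behave quite differently from an untrained model.

This architecture closes those routes. Binarising about the layer median makes half the effective weights +1 and half −1, apart from negligible ties, whatever values training has produced. Permutation leaves the median unchanged and scatters those signs at random. A fresh network with independent, identically distributed initial weights would give the same distribution of balanced sign patterns after binarisation. With no biases, learned gains or stored running statistics, nothing else carries training into the controls. Adding freshly initialised networks would therefore duplicate the existing comparison.

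Shuffling might also cause activations to vanish or explode, making the controls artificially weak, but fixed weight magnitudes and layer normalisation guard against this. Trained and control layers have the same number of features, and nested selection of the ridge penalty accommodates differences in their covariance. Random convolutional features may predict spiking quite well, which is precisely the architectural contribution that should be subtracted. The log-mel and cochleagram fits show whether either network improves on simpler acoustic descriptions.

On the neural side, splitting by sentence prevents adjacent, correlated bins from falling into both training and test sets. Bins of 20 ms and lags to 250 ms suit cortical responses to speech. Resampling removes frequencies above 8 kHz, which macaques can hear, but most speech energy lies lower and both networks receive identical input. The reliability threshold keeps noise correction stable without selecting units for either model, and resampling sessions respects dependence among simultaneously recorded units.

The analysis should be run as written. The permuted networks are almost certainly a valid untrained baseline here, and the remaining risks appear unlikely to distort the estimated benefit of training.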